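An absorbance scan is meant to reveal whether a protein binds heme. With a TANGO2-family protein, the telltale peak can take hours to emerge, possibly because the heme is supplied in its oxidised form. A prompt scan misses the binding.

In certain mutant mice, the uterus becomes receptive about a day late. The implantation signal LIF fails on the customary day, suggesting that rescue is impossible, although it works the next. Both tests mistake lateness for inability.

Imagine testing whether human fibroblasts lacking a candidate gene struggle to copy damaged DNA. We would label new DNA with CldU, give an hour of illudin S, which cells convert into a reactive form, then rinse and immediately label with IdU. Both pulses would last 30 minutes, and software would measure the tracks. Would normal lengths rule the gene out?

This verdict also rests on one early observation, which cannot exclude a slow response. The second label stands where the scan and the LIF dose stood, and the awaited event is slower copying. A useful gene could be discarded.

Illudin S's effect keeps growing for hours after removal, probably because conversion delays the damage. Apply CldU before the drug, and wait about three hours in drug-free medium before IdU. That pause matters more than keeping the tracks joined, so compare their median lengths. Include solvent controls and a known tolerance mutant, PCNA-K164R, whose tracks should shorten before any negative result is believed.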